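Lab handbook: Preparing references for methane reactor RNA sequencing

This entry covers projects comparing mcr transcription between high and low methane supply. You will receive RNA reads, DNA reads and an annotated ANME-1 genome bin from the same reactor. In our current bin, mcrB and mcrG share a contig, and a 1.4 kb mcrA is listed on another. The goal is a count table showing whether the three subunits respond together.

Establish which mcrA you have before counting. It may be a truncated duplicate that would collect reads from an unannotated, 1.7 kb operon copy.

1. Locate the short gene relative to its contig ends. Flanking DNA on both sides excludes clipping by a boundary.
2. Read the neighboring annotations, because XerC/XerD-type integrases characteristically flank the extra copy.
3. Run blastx on the raw sequence between mcrG and its contig end against complete ANME-1 McrA, or blastn against the gene for very short stretches. This step matters most, because predicted proteins omit uncalled remnants.
4. Align both sequences to a complete gene. Shared positions beyond assembler overlap, with different neighbors, indicate two loci.
5. Verify junctions with DNA reads and the assembly graph, since evidence for this arrangement comes only from genome bins.
6. If two loci are supported, recover the operon copy by long reads or PCR and sequencing. Assign expression using only reads that distinguish the copies.

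If too little sequence follows mcrG, mark copy number unresolved and leave mcrA counts unassigned to a locus.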